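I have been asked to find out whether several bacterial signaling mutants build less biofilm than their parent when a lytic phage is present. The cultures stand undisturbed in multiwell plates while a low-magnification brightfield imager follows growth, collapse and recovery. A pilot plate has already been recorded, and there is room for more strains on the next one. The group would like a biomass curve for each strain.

My instinct is to count every dark patch so that I miss nothing. That could erase the very difference I am looking for. Once phage has lysed much of a culture, strains with little matrix can form large clumps that the parent never makes. If I count those, a defective mutant may tie with its parent or overtake it.

So the spare wells go to a matrix-null strain, infected and uninfected, from first frame to last. I need its synthesis genes deleted, in several pathways if they are redundant, because a signaling mutant may still make some matrix. The infected wells matter most, as the clumps may never appear in blanks or without phage.

For processing, I will invert, normalize contrast locally, smooth with a Gaussian, threshold at one fixed value and clean the mask with a median filter. Next I will follow the sizes of connected objects in the infected null and the parent. Removing specks will not help if the impostors are the biggest things present. I want an area ceiling above mature parental colonies and below the clumps, identical for every well. Each point on a curve is then the sum of inverted intensity in objects under that ceiling. The clumps get their own curve.

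I will hold some wells back and freeze nothing until they show a nearly flat null, with merged parental colonies and small mutant ones intact. I will also nudge the ceiling both ways to see whether the answer changes, and get an independent ranking from a matrix stain.

This approach rests on one species and one phage, so a clump-free null would mean I can omit the ceiling. Confluence or overlapping sizes would send me to matrix labeling. Very large genuine communities would also mean skipping local normalization, fitting a Gaussian mixture to the intensities, subtracting the lowest component mean and thresholding at a fixed level.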